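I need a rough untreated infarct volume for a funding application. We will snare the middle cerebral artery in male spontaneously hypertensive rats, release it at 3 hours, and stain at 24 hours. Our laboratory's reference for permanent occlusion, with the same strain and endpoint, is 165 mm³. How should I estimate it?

Borrowing a figure from an unrelieved insult can mislead when the relief adds damage of its own. That requires reflow to come late enough: in these rats, release at 6 hours can produce about 1.5 times the permanent infarct, so a borrowed figure would be too low. Laboratories differ on that overshoot, and anyone releasing so late should check for it.

Your release comes at 3 hours, within the 2-to-4-hour window in which this model gives roughly the permanent volume. Reflow then has stopped saving tissue but adds no evident injury. Use your own permanent figure in the ordinary way, and write about 165 mm³ in the application.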